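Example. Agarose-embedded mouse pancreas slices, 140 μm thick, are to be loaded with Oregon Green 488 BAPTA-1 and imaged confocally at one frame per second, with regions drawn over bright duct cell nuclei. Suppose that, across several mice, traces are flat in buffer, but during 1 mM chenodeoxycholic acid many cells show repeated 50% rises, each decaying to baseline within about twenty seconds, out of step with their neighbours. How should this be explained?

Oregon Green 488 BAPTA-1 becomes brighter when it binds calcium. Dye in the nucleus follows cytosolic calcium closely because the ion passes readily through nuclear pores, so bright nuclei make convenient regions for following individual cells. Since the indicator is read at one wavelength, intensity can also change if a nucleus moves out of its region or the thin confocal section.

Could movement produce these traces? The slice is supported by agarose and its duct cells are joined together, so drift, a perfusion disturbance or a change in duct shape would shift neighbours at the same time. Swelling would tend to give slow, sustained changes. Moreover, a region centred on a bright nucleus usually dims when the nucleus moves. To mimic this result, each nucleus would have to move independently into a position 50% brighter and return to its starting point, over and over. That is not a plausible behaviour for this tissue.

Repeated rises with a decay over seconds and independent timing are, however, just what cells produce when each releases and clears its own calcium. One frame per second resolves such events adequately, and the return to baseline shows that the responding cells retain their dye and can still clear calcium.

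The explanation is that 1 mM chenodeoxycholic acid evokes repetitive, asynchronous intracellular calcium transients in many pancreatic duct cells. The flat buffer traces tie the activity to the bile acid, and its recurrence across mice shows that it is reproducible.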